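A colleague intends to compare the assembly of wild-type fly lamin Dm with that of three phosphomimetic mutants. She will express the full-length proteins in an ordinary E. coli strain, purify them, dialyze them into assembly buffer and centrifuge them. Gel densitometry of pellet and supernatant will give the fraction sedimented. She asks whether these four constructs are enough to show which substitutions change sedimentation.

A hasty result from lamin imaging can wrongly clear a residue, because in human cells farnesylation of the CaaX motif's protein can accompany a nearly normal appearance: one fly lamin phosphomimetic is mainly nuclear with the motif intact and largely cytoplasmic without it. Cell experiments therefore call for wild type and mutants in both forms.

Her proteins, however, come from E. coli, which does not farnesylate them. The motif will be present but unmodified, and a centrifuge tube involves no nuclear targeting. Disabling it would double the purifications to address a problem this assay does not have.

The usual controls are what count here. She should clear aggregates with a spin before assembly, then use the same protein concentration, buffer, incubation time and centrifugation for every sample. She should load equivalent shares of pellet and supernatant, stay within the stain's linear range, and calculate the fraction sedimented as pellet divided by pellet plus supernatant. Each independent preparation should be run beside wild type.

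The plan should go ahead with the four full-length constructs.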